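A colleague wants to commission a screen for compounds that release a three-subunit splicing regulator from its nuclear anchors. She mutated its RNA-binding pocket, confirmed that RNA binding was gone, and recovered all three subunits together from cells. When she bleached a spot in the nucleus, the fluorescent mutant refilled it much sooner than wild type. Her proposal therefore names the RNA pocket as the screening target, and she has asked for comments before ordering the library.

The order should wait, because a mutant can assemble normally yet lose a slow cellular partner. If this one has let go of RNA polymerase II, it could move quickly even though RNA never anchored it, and compounds blocking the pocket might release nothing. She should purify both complexes from cells and compare endogenous polymerase and other likely anchors per recovered complex, across replicates. She should then image an independent mutant that keeps those contacts and demonstrably lacks RNA binding and the function depending on it. If that mutant moves normally, the pocket is probably the wrong target.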